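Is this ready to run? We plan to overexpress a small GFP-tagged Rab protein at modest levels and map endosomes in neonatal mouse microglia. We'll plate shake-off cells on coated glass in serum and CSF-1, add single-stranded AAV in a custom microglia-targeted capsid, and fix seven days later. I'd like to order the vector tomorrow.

Both the reagent and the waiting time seem to come from rules of thumb. Those summarise many systems and can be far too pessimistic for any one, which you never discover if you only look late. Here, "microglia resist AAV" and "single-stranded vectors are slow" may cost you a custom preparation and five needless days per culture.

Before ordering, consider that standard AAV-DJ, single-stranded with a CBh promoter, can express evenly and modestly in these cells within two days, without measurably raising inflammatory markers. Experience varies between labs, so verify it with a small lot.

Add 5 × 10^4 genomes per cell, bracketed threefold each way, and count GFP-positive cells at 48 hours. Measure Il1b, Nos2 and Ptgs2 against untreated and LPS-treated wells. If endosomes are visible and the markers stay at baseline, use AAV-DJ and fix two days after adding it.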